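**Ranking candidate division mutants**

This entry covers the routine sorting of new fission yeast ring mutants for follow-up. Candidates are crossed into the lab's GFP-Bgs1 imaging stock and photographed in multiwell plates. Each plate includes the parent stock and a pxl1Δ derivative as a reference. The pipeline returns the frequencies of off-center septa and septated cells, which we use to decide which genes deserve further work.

1. Keep mild candidates until they have been retested. GFP-Bgs1 partially rescues pxl1Δ and reportedly an rng2 mutant lacking its IQ motifs, so an important gene can rank low even against a matched parent.
2. Do not set cutoffs from the tagged pxl1Δ well, because it probably understates the effect of losing Pxl1.
3. Grow each candidate and its control with and without the fusion, holding other markers constant. Evidence beyond pxl1Δ is sparse, so rescue must be tested for each mutant.
4. Stain all four strains with Calcofluor White, which makes scoring independent of GFP. Record the fraction of septa more than 10% of cell length from the center, and count cells with single and multiple septa separately.
5. Compute (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across cultures. Tags can act in either direction, with negative values indicating suppression and positive values indicating aggravation.
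6. Rank genes by the untagged difference, since unequal rescue can reorder the candidates.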